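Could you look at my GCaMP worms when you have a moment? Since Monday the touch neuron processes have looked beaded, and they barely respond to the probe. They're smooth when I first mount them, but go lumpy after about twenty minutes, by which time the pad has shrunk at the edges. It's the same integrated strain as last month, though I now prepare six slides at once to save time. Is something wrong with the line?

Your line is very probably fine. Neurons that start smooth and bead as the pad shrinks point to drying and compression while the slides wait.

1. Mount one slide at a time and image within 10 to 15 minutes.
2. To save time, pour pads ahead and keep them in a box with wet tissue, adding worms just before use.
3. Keep the preparation under buffer, or seal the edges with VALAP where probe access allows.

To confirm, compare a fresh mount with one left on the bench for twenty minutes, without illuminating either beforehand. If fresh, moist mounts also bead, remake the buffer and any anesthetic, avoid azide, and reduce the blue light. Exclude recordings from beaded neurons, and recheck everything collected since Monday.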